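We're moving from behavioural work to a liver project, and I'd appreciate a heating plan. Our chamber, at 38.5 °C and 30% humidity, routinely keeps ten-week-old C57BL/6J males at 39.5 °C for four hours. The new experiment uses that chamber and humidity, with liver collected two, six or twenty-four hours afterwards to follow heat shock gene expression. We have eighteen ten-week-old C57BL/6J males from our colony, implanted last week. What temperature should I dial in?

Dial in 38.5 °C. Working upward from several degrees lower is necessary when you change strains, since some reach 39.5 °C in a chamber about 5 °C cooler and overheat at yours. These animals are C57BL/6J of the same age and sex, under conditions you have already validated, and collecting liver later cannot affect how they warm.

Randomize them to collection times, include matched unheated controls, and follow your normal saline and gradual cooling routine. Keep reading the transponders on schedule, with your usual welfare limits. No extra pilot is needed.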